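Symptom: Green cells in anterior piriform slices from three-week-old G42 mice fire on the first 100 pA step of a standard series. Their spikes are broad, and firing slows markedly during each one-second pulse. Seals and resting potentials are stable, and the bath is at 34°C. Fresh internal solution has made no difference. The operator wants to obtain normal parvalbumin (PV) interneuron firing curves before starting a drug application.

Likely cause: The cells are probably healthy. G42 labels piriform cortex sparsely and picks out a different physiological type from its fast-spiking neocortical population. Strong adaptation, roughly 450 MΩ, 1.0 ms spikes and a maximum near 70 Hz are typical here. Replacing solutions will not make them fast-spiking.

Checks:

1. Patch a green neocortical cell in the same slice. Narrow spikes and sustained rapid firing make a technical fault unlikely.
2. Reduce increments to 5–10 pA. At this resistance, 100 pA corresponds to about 45 mV and can overshoot rheobase immediately.
3. Immunostain for PV, and compare cell numbers, layers and overlap with GFP. PV expression in these cells remains unconfirmed.
4. Record piriform PV-Cre cells, convert both groups' intrinsic measurements to z-scores, and cluster by Ward's method. Do not pool groups that separate.

Remedy: Run the drug experiment on PV-Cre cells, which should show about 75 MΩ and 0.4 ms spikes. All these figures are provisional and apply to young mice, so take fresh baselines if you move to adults.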